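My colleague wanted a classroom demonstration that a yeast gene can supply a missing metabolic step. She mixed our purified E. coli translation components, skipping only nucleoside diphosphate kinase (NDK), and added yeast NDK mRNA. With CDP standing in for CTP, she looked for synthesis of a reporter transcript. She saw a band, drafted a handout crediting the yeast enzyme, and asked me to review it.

Such a band arises whenever any NDK makes CTP, including bacterial enzyme that accompanies purified components. Skipping one stock therefore cannot establish the gene's role.

She should also leave out trigger factor, which translation can spare and which can hold substantial NDK activity however carefully she repeats the usual purification. Her other tagged proteins need two rounds of stringent affinity chromatography, and her ribosomes need washing with salt and detergent. Protein output may suffer. Only one group's preparations support this advice, so she should confirm that the band now depends on the yeast mRNA.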